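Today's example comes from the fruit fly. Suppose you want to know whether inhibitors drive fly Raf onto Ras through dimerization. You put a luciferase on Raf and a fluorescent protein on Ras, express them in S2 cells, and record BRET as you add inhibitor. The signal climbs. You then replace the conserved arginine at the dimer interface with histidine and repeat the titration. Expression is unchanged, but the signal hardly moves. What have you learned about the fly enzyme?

The customary answer is that breaking the dimer removed the response, so the response requires dimers. That assumes the mutant still binds the drug, which you have not measured. In human BRAF, this substitution weakens type I inhibitor binding severalfold while sparing type II binding, probably because the interface and pocket are conformationally coupled. Those estimates rest on a few compounds and an engineered domain, so you need your own numbers for the fly, compound by compound.

First, and most important, purify both kinase domains and measure binding. Label each with a europium anti-tag antibody, find its Kd for a fluorescent ATP-site tracer by time-resolved FRET, and displace the tracer with inhibitor. Then Ki = IC50 / (1 + [tracer]/tracer Kd). If the IC50 approaches the protein concentration, use less protein, or different affinities may look alike.

Second, measure drug-induced dimerization of both versions in cells by kinase-domain BRET, covering all your Ras assay doses. Some inhibitors can dimerize an interface mutant anyway.

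Third, divide mutant by wild type for Ki, dimerization EC50 and Ras association EC50, and inspect the raw amplitudes. Where binding is weaker, dose higher. A curve that has moved off the right edge of your plot looks flat.

Fourth, read everything together. Reduced binding confounds a lost response, and surviving dimers make a retained response inconclusive. With binding intact and dimers eliminated, loss supports dependence and retention supports independence. Even a cellular shift far beyond the binding shift is only suggestive until you confirm comparable occupancy in cells.

Fifth, ask whether a dimer-enhancing mutation, analogous to human E586K, raises Ras association without drug, and whether dimerization and association potencies correlate across compounds. These checks can support a contribution, though neither proves necessity.

If none of your mutants both keeps binding and loses dimers, report the responses and say that the question remains open.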